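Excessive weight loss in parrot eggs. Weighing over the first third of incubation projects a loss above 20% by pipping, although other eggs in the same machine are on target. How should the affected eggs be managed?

Move the affected eggs to a second incubator at the same temperature and higher humidity, starting at about 60 to 65% RH, or 15 percentage points above the present setting. Since their neighbours are on target, these eggs probably have thin, porous or cracked shells, and the original machine should stay as it is. Candle them first, and seal any hairline cracks with a little white PVA glue.

Aim for about 15% total loss by internal pipping, although 16 to 18% is usually tolerated. Work out the daily allowance from what remains. For example, a 20 g egg can lose 3 g, so if it has lost 1.4 g with 16 days left, it should now lose about 0.1 g daily. Weigh every day or two to 0.01 g, and adjust humidity by about five points every two or three days, up to roughly 70 to 75%.

If that isn't enough, or you have no second machine, reduce the evaporating area with a few thin stripes of PVA on the shell, keeping clear of the air cell. Begin with about a tenth of the surface and reweigh over two days before adding more. Be sparing, because sealing also restricts oxygen, which the embryo needs most near hatching. A slightly dry egg is a better risk than an overcoated one. Injecting sterile fluid is a last resort for severe dehydration, and a job for an experienced avian vet.

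Continue normal turning, gently by hand if the shells are fragile, and keep the eggs out of the fan's direct draught. Pencil the air cell outline every few days so that you can recognise drawdown, then stop turning and hatch at about 70 to 75% RH with the vents open. These chicks are prone to sticking, so moisten any exposed dry membrane with warm sterile saline, avoiding the nostrils, and do not peel it while the vessels still carry blood.

If the eggs share a mother, review her calcium, vitamin D and laying frequency, and start her next clutch at higher humidity.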